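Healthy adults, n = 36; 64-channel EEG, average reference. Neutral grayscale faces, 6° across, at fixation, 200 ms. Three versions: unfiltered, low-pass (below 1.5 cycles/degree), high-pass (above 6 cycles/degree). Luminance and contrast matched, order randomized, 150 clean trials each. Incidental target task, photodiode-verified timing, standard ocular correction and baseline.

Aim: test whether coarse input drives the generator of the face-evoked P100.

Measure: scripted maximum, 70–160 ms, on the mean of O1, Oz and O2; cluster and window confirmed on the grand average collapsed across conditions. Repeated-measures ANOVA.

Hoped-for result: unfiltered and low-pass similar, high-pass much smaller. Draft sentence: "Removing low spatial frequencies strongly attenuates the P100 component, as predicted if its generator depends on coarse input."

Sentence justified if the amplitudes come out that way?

If the P100 generator needs coarse input, I expect a much smaller positive peak for high-pass faces. What else could give me that pattern?

Luminance, contrast, order and timing are controlled. Equal trial counts limit differences in the noise bias of a maximum, and 150 trials in 36 people should be ample. Fine detail may delay the response, but a window reaching 160 ms accommodates a delay of a few tens of milliseconds.

The maximum, though, measures the summed voltage from everything active at that moment. Fine patterns at fixation tend to evoke a strong early negativity from early visual cortex, the C1 or N80. It is prominent near the occipital midline, and it generally grows and peaks later as spatial frequency rises, reaching into the P100 period. Contrast-matched faces above 6 cycles/degree should drive it well, and O1, Oz and O2 sit right over it, though not every lab finds this negativity with such faces.

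So an unchanged 6 µV positivity overlapped by an extra 4 µV of negativity could read as about 2 µV. Unfiltered faces have most of their energy at low frequencies, so I would expect them to resemble low-pass faces anyway. I can get the whole hoped-for pattern without weakening the P100 generator.

Does anything in the plan separate these accounts? The collapsed average guards against biased selection, but it can hide a negativity specific to one condition. The ANOVA only sees the peaks. The full montage could help, since cancellation predicts a focal midline negativity with relatively preserved lateral positivity, whereas real attenuation should also reduce the lateral P100.

I would not accept the sentence on these amplitudes alone. I would write, "High-pass filtering reduced the positive peak at medial occipital electrodes," and withhold the generator claim unless condition-specific time courses and current source density maps, comparing Oz with PO7/PO8, show a reduction separable from the midline negativity.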